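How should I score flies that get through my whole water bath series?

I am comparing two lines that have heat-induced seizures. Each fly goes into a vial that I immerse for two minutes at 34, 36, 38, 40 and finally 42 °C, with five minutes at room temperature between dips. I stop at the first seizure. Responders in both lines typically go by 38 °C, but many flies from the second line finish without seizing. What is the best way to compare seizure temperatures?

The standard move is to censor those flies at 42 °C, but that assumes the earlier dips left them unchanged. Mild heat can harden flies against stronger heat, and lines can differ in how much they harden. A fly that finishes your series might have seized at 40 °C had that been its first dip.

Take untested flies from each line and assign them at random to your full series or to 40 and 42 °C only. Keep dip length and rests identical. Use the fraction that seizes by the final bath as your outcome, and compare lines within each schedule by Fisher's exact test.

If every fly has a fixed seizure temperature, a line should give about the same fraction either way. If the second line holds out under both schedules, lower susceptibility is credible. If it holds out only after the mild dips, suspect protection acquired during testing.

Similar protection appears to follow weak electrical trains despite five-minute rests, although the evidence is sparse. Whether your brief dips produce it is something these two schedules will let you check.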